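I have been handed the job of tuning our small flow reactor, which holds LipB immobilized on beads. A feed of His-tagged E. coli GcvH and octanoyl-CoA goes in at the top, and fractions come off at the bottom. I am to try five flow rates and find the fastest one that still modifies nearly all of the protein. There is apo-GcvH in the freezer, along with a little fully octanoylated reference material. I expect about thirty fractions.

What I need is a cheap way to tell product from starting material in every fraction. My first instinct is to cross off SDS-PAGE, since 126 Da on 16 kDa should make no visible difference. But that assumes mobility follows mass, and GcvH is one of those small acidic proteins that bind SDS poorly. Its octanoylated form actually runs visibly faster on a 12% SDS gel. Putting the enzyme on beads does not change the two molecules I am separating, so I will use that gel and read the lower band as product. A 12% native gel would leave them less distinct.

Before starting the pump, I will run the apo stock, the reference and a mixture, and adjust the load and run time until I see a clean doublet. I also need several known ratios of the two. The shift is established only qualitatively, so those lanes will tell me how far to trust densitometry.

At each flow rate, I will let the output settle and then collect samples straight into SDS loading buffer, to 1× final. That also stops any leached enzyme from continuing the reaction in the tube. The samples can wait at −20 °C.

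Every gel will carry apo protein and some feed that has never touched the beads, which is my no-enzyme control. Those lanes will locate the upper band, whereas the ladder could mislead me. I will calculate lower / (upper + lower) within each lane, ignoring any LipB, and plot the calibrated values against flow rate.

I will choose the fastest flow that leaves only a faint upper band. To check it, I will quench a separate sample in 0.1% trifluoroacetic acid and run C18 HPLC with an acetonitrile gradient, integrating the earlier apo peak and later product peak at 220 nm. Finally, I will confirm the product by intact mass.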